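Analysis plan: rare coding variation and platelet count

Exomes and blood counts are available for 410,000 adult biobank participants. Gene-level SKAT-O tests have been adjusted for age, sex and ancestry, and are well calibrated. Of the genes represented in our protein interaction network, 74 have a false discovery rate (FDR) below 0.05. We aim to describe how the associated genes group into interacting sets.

The conventional input to HotNet2 is the list of significant genes, which falls short when an underpowered study yields only a handful. Because the algorithm mostly selects among genes given heat, causal genes that missed significance are lost, and a very short list may not run. In that circumstance, one relaxes the cutoff to FDR < 0.5 and takes the top 20 if fewer pass.

Here, 74 network genes already meet FDR < 0.05, and these are the genes we wish to group. We will therefore use the conventional list.

1. Each of the 74 genes will receive a heat of −log p, with zero assigned to the remainder of the network.
2. Subnetworks will be presented at all four values of the edge threshold δ, since no accepted rule favors one. Membership that holds across thresholds will be marked.
3. Each member will be tabulated with its own association evidence.
4. Associated genes that join no subnetwork will appear in a separate table, because a lack of connections does not weaken their association.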